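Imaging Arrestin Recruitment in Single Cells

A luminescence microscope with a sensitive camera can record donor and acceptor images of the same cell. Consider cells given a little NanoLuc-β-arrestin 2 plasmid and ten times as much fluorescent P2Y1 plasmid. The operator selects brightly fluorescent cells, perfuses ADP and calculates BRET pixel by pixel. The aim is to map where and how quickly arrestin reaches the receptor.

Bright cells may respond least. P2Y1 is spontaneously active, so abundant receptor captures arrestin before perfusion begins. Before imaging, fix arrestin DNA and dilute receptor DNA across a thousandfold range, reaching well below 1:1 and balancing with empty vector. At each level, record acceptor/donor ratios with vehicle, 10 µM ADP and the inverse agonist MRS2500 at 1–10 µM. A high resting ratio that falls with MRS2500 but ignores ADP calls for further dilution. Image at the level where ADP gives the largest reproducible rise over vehicle.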